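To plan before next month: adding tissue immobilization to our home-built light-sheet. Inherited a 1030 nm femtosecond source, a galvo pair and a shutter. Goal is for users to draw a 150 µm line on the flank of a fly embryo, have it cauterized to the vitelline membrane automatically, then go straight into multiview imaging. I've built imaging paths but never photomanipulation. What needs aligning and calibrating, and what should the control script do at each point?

I'd couple the laser through the detection objective, for its higher NA, and write each line as shuttered spots where the cell apices meet the vitelline membrane. Every spot needs depth control, because focusing just 2 to 5 µm into the tissue gives an anchor that resists at first, then detaches, presumably through weaker fusion to the membrane. I still need power control (half-wave plate and polarizer), an expander, scan and tube lenses, a dichroic, camera IR blocking and an interlocked enclosure.

My alignment and calibration order will be:

1. At low power, relay the galvos onto the back pupil and nearly fill it, checking that the beam stays centred while scanning.
2. Match the IR focus to the imaging plane within about 1 µm using two-photon fluorescence in dye, adjusting collimation.
3. Map galvo voltages to pixels with a 5 by 5 grid, aiming for 1 to 2 µm accuracy.
4. Measure power after the objective, its variation across the field, and shutter latency.
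5. Run a dose series on embryos in late cellularization. Assuming tens of MHz, I'd explore 100 to 300 mW and 20 to 50 ms per spot, starting far lower with an amplified source. I want the lowest dose that holds through gastrulation. If anchors release, I'd test small depth offsets before raising power, since the tolerance may vary with the optics.

The script should do the following:

1. Take a preview stack with 1 µm steps and have the user draw the line and mark the depth of the interface at about five positions, since the flank curves.
2. Interpolate in three dimensions at 3 to 5 µm spacing, giving roughly 30 to 50 spots.
3. At each spot, move the galvos and z stage with the shutter closed, wait for settling, expose with hardware timing, close, and log position and dose.
4. Grab a frame after each exposure and stop if a bubble persists. Any error must close the shutter.
5. Take a verification stack, park the beam, restore the imaging position and launch multiview acquisition.

I should check the repetition rate and order the optics now. If the shutter can't deliver repeatable 20 ms exposures, I'll gate the laser electronically or sweep continuously, setting dose by speed. A daily test spot in dyed agarose, checked in z too, will catch drift before it costs embryos.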